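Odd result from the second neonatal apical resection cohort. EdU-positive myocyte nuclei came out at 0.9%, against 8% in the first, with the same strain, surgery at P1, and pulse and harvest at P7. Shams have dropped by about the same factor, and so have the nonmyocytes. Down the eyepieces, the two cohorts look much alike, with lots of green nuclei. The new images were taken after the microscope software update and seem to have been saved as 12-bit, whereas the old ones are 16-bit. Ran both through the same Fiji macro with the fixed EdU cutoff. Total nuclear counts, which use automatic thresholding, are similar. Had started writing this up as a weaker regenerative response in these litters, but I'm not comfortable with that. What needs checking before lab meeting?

The likeliest cause is your fixed EdU cutoff meeting a different intensity scale, so hold the write-up. A 12-bit image tops out at 4,095 and a 16-bit image at 65,535, so the same signal could now read about 16 times lower. That would explain why shams and nonmyocytes fell together while automatically thresholded nuclear counts held up.

I would check these in order:

- Compare raw pixel values in positive nuclei from each cohort, and overlay the macro's EdU mask on a few new images. Obvious green nuclei missing from the mask confirm a thresholding problem. Read the acquisition metadata too, because Fiji opens 12-bit data as 16-bit.
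- Check whether the update also reset exposure, gain, laser power or binning. The quickest test is to reimage a first-cohort slide now and run the unchanged macro. If its 8% collapses, the difference comes from imaging or analysis.
- Count a few coded fields from each cohort by hand, which gives you a reference independent of the macro.

If scaling is the only change, divide the cutoff by 16 for the new images, after confirming that the old ones really used the full range. If other settings changed, derive the cutoff from negative nuclei using one rule for both cohorts, such as their median intensity plus a fixed multiple of their spread, and validate it against your manual counts. Work on copies, and avoid converting to 8-bit, since Fiji normally scales that conversion to each image's display range.

Should the sets still not be comparable, reimage both in one session with identical settings. Only if a gap survives that and manual counting would I restain sections side by side and review the EdU stock and injections, before considering a litter effect.

For lab meeting, bring the two histograms, a mask overlay and the corrected percentages per pup. If the rerun isn't finished, describe the 0.9% as a suspected analysis artifact.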